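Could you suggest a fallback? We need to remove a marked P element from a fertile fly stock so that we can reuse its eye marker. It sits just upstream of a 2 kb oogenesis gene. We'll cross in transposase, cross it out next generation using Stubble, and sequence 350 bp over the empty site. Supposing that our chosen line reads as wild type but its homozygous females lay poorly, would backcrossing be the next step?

Continued hopping is the obvious fear, but selecting against Stubble removes the transposase source. What remains is that you'll have broken a chromosome and examined only the join. Repair probably doesn't always confine its mistakes to that point, so a flawless join says little about the DNA beside it. Here that DNA includes an egg-production gene, nearly all unread. You could blame a distant mutation and spend months backcrossing, while a lesion so tightly linked stayed with the empty site.

Sequence first. Lines that have lost every trace of a P element can have a few bases added or missing 1–2 kb away, at an unknown frequency. Use homozygous adults, and make overlapping amplicons through the promoter and full transcript, reaching at least 2 kb in both directions. Read even the normal-sized ones, with the fertile parent and background strain for comparison, and verify differences by a second PCR. Until then, label the line "element lost, site intact, flanks unsequenced".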